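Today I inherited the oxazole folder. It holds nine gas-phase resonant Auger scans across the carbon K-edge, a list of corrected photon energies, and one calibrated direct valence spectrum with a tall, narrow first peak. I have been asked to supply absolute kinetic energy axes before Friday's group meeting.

That narrow origin tempts me, but will I recognise it on resonance? The nuclei move before decay, reshuffling vibrational intensity. I could pick an excited level and set everything a few tenths of an eV too high.

What I need is the band whose outline changes least, even a broad one. I'll match resolutions and lay each isolated one-hole band over its direct version for all nine scans. The steadiest band's main peak gives me BE_ref from the direct data and KE_ref from each scan. Then I'll add hν − BE_ref − KE_ref to that scan's axis. If nothing holds its shape, I'll need an external calibration.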